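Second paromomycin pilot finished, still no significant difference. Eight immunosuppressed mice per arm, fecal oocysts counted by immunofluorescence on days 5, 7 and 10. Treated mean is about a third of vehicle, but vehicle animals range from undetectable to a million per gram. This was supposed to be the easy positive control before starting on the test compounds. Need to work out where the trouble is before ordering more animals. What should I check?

Check the consistency of infection first. With vehicle animals ranging from undetectable to a million per gram, eight per arm is unlikely to reveal a threefold effect. Plot each mouse on a log scale, marked by cage and inoculation order. Mice that stay low on all three days suggest poor infection, while wild swings within a mouse suggest sampling or counting.

Uneven immunosuppression is my first suspect, especially if you give dexamethasone in water and the low shedders share cages. Check bottle consumption, body weights and lead-in time. Use the soluble phosphate form, start about a week before infection and continue throughout, or inject it if intake varies.

Next comes the inoculum. Old oocysts give patchy infections, and settling can produce a trend with dosing order. Use a batch under about three months old, recount it, check excystation and mix between mice.

Check housing too. Dexamethasone-treated mice kept alone can shed little or nothing, for reasons that are unclear, leaving little for a drug to reduce. If yours were housed singly, pilot cages of four, separating marked mice only briefly for sampling. Cagemates can still differ widely, so keep counting individually.

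To test the counting, spike negative feces with known oocyst numbers and recount some stored samples blind. If replicates differ by more than about twofold, homogenize several weighed pellets per sample and count more fields, or switch to qPCR.

Then check the paromomycin, since a threefold reduction is modest. Mice commonly need 1,000 to 2,000 mg/kg daily, and gavage gives more reliable dosing than drinking water. Even then, expect suppression rather than cure.

Reanalyze both pilots using log counts, with one summary value per mouse, pilot as a blocking factor, a random effect for shared cages and a consistent rule for undetectable samples. One heavy shedder can dominate an arithmetic mean, so the true effect may be quite different.

For the next run, infect a few extra mice, confirm shedding around day 5, and only then enroll those above a preset threshold, randomizing by cage and balancing by count. Treat for a week and compare against each baseline. If a small infection-only pilot still gives patchy shedding after these fixes, move to interferon-gamma knockouts before spending test compounds.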